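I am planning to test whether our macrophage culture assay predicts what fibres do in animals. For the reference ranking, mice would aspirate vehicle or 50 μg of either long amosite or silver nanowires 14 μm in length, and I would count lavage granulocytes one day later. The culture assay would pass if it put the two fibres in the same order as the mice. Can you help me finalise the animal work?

Your mice can give two opposite answers, depending on what you measure. Under these conditions amosite causes the more severe lesions, while the nanowires can give the higher granulocyte count. A culture assay that correctly predicted tissue damage could therefore fail your test. Lavage reports on loose airspace cells and gives no view of interstitial thickening or of infiltrates surrounding vessels and bronchioles. Adding total cells or lactate dehydrogenase will not reliably reveal them.

Replicate each group well and take both measurements at the one-day endpoint. Wash one lung, logging fluid recovery, and fix the other unwashed for someone to grade without knowing the treatment. Stain both sides for neutrophils to see how much the wash leaves behind. List fibre numbers beside the masses, as amosite provides roughly a quarter as many per microgram.

Should counts and grades disagree, try keeping two reference rankings and state which one the cultures follow. In that event, do not pass or fail the assay on this pair.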